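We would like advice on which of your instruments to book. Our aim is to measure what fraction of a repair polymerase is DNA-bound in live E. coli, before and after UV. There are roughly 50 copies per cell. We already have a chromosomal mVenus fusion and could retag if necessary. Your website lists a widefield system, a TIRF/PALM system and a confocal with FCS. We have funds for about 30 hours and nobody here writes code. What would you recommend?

Book the TIRF/PALM system for single-molecule tracking, using inclined illumination to reach the nucleoid. It distinguishes bound from diffusing molecules directly. Widefield suits counting foci but misses much dispersed binding, and FCS struggles with bleaching and immobile molecules in such small cells.

I would retag with HaloTag at the native locus and label with JFX554 or photoactivatable PA-JF549, washing thoroughly and imaging only about one molecule per cell at a time. PAmCherry avoids the washes but gives shorter tracks. Your mVenus strain will do for a pilot, although it bleaches too quickly to yield many tracks from 50 copies. Check that the new fusion survives UV like the wild type.

Grow cells in M9, mount them on agarose pads and start with 10 to 15 ms frames. Aim for a few thousand tracks from several hundred cells per condition, across three independent days. Try 10 to 50 J/m² of UV and keep the delay consistent, since SOS induction may change polymerase abundance. Include fixed cells as an immobile reference and dye-treated untagged cells for background.

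Allow about 6 hours for training and optimization, 18 for the replicates and 6 in reserve. TrackMate in Fiji and the Spot-On web interface will give you bound fractions without coding. Analyse the pilot completely before booking the rest.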